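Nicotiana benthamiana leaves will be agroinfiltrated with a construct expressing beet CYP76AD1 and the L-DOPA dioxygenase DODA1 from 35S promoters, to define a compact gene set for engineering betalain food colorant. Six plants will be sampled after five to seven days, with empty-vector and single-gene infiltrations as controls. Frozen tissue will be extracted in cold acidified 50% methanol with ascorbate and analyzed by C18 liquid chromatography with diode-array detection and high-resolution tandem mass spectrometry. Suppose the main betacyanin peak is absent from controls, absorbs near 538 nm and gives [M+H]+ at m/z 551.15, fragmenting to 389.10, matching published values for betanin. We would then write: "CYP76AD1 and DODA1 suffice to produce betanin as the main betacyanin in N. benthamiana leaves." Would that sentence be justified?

The sentence makes two claims, that the genes suffice and that the product is betanin. I'll start with sufficiency. CYP76AD1 supplies L-DOPA and cyclo-DOPA, DODA1 supplies betalamic acid, and spontaneous condensation gives betanidin. Neither enzyme adds a sugar, so the host would have to provide the glucosyltransferase. That limits transfer to other organisms, but the sentence specifies N. benthamiana leaves, and the controls would show that both genes are needed.

Could extraction create the peak? Cold acidified methanol with ascorbate will not glycosylate betanidin, and the cold and antioxidant should limit its loss, so I can accept the conjugate as a leaf product.

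What do the spectra establish? Going from 551.15 to 389.10 is a loss of 162.05, which indicates a hexose on betanidin or its epimer. It doesn't tell me where that hexose sits. Betanidin has two phenolic hydroxyls, and glucose at position 5 gives betanin, while glucose at position 6 gives gomphrenin I. These have the same formula and the same main fragment, so high resolution cannot separate them. Their absorption maxima differ by only a few nanometers and shift with solvent, so "near 538 nm" doesn't decide it either. Isobetanin would also match.

Could I infer the position from the pathway? With a known 5-O-glucosyltransferase in the construct, I would have good grounds. Here, though, that very step is left to an unidentified host enzyme, and the controls say nothing about its preference. The product may well be betanin, but a different main pigment could give every stated observation.

These isomers can be separated on C18, and red beet extract is a cheap source of both betanin and isobetanin. Settling this would take a few injections and no new plants.

So the sentence is not yet justified, and the data would support only "a betanidin hexoside." I would run the leaf extract alongside and spiked with beet extract, using a gradient that resolves betanin from isobetanin, and name the main peak betanin only if it co-elutes with that reference.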